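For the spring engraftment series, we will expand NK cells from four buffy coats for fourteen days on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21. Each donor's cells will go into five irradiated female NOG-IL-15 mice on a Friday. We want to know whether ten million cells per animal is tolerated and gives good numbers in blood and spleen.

A quick run with cytokines present through day 14 could wrongly suggest that ten million cells is too many. Freshly stimulated cells cause transient weight loss whose depth depends on the donor, whereas the same dose is tolerated after washing and resting.

1. On Monday, give 0.9 Gy. This dose works for the strain when given four days ahead.

2. On Wednesday, day 12, wash all four cultures and replate without any cytokines. This is the essential step, as a 2–4 day rest after washing prevents the loss with no reduction in engraftment.

3. In the first run, return cytokines to half of one washed culture, and allocate extra mice for those cells and for irradiation alone. Labs obtain different results, so we need our own comparison.

4. On Friday, inject ten million viable cells intravenously, counting that day so that doses match.

5. Weigh every group on Saturday and Sunday, because Monday could be too late to see the dip.

6. Compare weights and blood engraftment, and keep the Wednesday withdrawal unless it fails this comparison.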